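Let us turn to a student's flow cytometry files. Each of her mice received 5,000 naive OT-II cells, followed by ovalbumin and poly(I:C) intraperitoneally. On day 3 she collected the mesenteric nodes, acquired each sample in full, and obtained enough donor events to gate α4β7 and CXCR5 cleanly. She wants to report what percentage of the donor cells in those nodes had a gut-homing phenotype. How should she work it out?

Whenever you see an early α4β7 measurement in this model, look at how many cells went in. Giving 50,000 to 200,000 raises the day 3 fraction in the mesenteric nodes, even though you might expect competition to lower it. That increase wears off by day 5, and it has no detectable counterpart in CXCR5 frequency or relative egress. With such an input, she would need a small-transfer group for comparison.

But she gave 5,000 cells. Her mice already are that small-transfer group, and she sampled the node, where there are enough cells to read. She has no large-transfer excess to subtract and needs no extra titration for this question.

So she proceeds in the ordinary way. She gates live, single, donor CD4 cells and sets the α4β7 boundary with her staining control. For each mouse, she divides α4β7+ donor events by all donor events and multiplies by 100. She then plots the individual animals, gives the mean and confidence interval, and states the cell number, immunization and day in the legend.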